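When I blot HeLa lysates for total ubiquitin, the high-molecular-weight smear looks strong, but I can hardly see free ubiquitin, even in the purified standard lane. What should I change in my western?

Change the transfer first. Since the standard is faint too, free ubiquitin, at only 8.6 kDa, is probably passing through the membrane or washing off. Use 0.2 µm PVDF and transfer buffer with 20% methanol and no SDS, starting at 100 V for 30 minutes in a cold tank. Before blocking, fix the membrane in 0.5% glutaraldehyde in PBS for 20 minutes and rinse well. Try this on a spare strip first, as fixation can mask some epitopes.

The antibody is the next suspect. FK1 and FK2 recognize conjugates rather than free ubiquitin, so use P4D1 or VU-1. Boiling the wet membrane in water for 10 to 20 minutes can also help, because ubiquitin refolds readily and hides its epitopes.

Make sure the monomer isn't running with the dye front, either. A 4 to 12% Bis-Tris gel in MES buffer, stopped early, shows both the monomer and the smear.

To tell these apart in one run, load 10, 50 and 200 ng of standard, stack two membranes, and Coomassie-stain an untransferred lane containing 1 µg. Signal on the second membrane means blow-through, while no stained band implicates the gel or the standard. If the shorter transfer weakens your smear, cut the gel near 25 kDa and transfer the top for longer.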